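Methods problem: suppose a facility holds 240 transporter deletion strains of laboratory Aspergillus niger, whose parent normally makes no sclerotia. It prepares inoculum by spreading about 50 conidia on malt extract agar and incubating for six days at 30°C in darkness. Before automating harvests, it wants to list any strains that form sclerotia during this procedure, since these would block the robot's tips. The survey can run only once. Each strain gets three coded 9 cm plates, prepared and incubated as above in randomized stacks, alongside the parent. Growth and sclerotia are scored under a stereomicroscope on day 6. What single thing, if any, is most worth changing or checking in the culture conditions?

The survey records whether compact hyphal bodies are visible on a plate on day 6. The conditions need changing only if that observation would misrepresent what the robot will meet.

A blank plate could mean either that a strain cannot make sclerotia or that these conditions do not induce them. Sclerotium formation in A. niger depends strongly on strain and medium, so a survey of developmental capacity might need an inducing medium, longer incubation and a known producer. Here, however, the question is whether sclerotia appear during one particular procedure, and the survey reproduces its medium, inoculum, temperature, darkness and duration. A strain that would form them only on another substrate, or on day 12, is correctly scored as negative. More favourable conditions could list strains that would never block a tip.

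A blank could also come from a deletion strain that barely grows, but growth is scored, and a strain that is equally slow in production would yield no sclerotia at harvest either. Black conidial heads might obscure small structures, although sclerotia large enough to block a tip are typically pale bodies that can be recognised under a stereomicroscope. The same examination distinguishes them from loose mycelial tufts or droplets that might otherwise count as positives, with the parent providing a reference for normal appearance.

Finally, position in a stack could affect aeration and humidity, and thus development. Randomizing three coded plates per strain makes it unlikely that a strain is consistently disadvantaged. Very occasional producers could escape detection, but at about 50 conidia per plate each strain has up to roughly 150 colonies in which to show the trait.

Nothing in the culture conditions is worth changing or checking further. The greater risk lies in departing from the production procedure, so the single survey should run as planned, even if the resulting list proves empty.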